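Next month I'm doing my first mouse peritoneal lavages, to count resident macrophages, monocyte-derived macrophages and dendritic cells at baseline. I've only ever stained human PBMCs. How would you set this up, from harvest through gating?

Keep everything cold and in polypropylene, because macrophages stick and CD115 drops with warming.

1. Euthanise with CO2, expose the intact peritoneal wall, and inject 5 mL PBS with 2 mM EDTA (27G).
2. Massage for 30 seconds, withdraw (23G), and record the volume. Flag bloody samples.
3. Spin at 400 g for 5 minutes and count, expecting 1 to 3 million cells.
4. Apply viability dye and anti-CD16/32, then surface stain for 25 minutes. Fix, permeabilise and stain for RELMα.
5. Gate live CD45+ singlets, excluding CD19, CD3, Ly6G and Siglec-F. Widen your PBMC scatter gate.
6. Resident macrophages are CD11b-high F4/80-high, mostly Tim4+. Among F4/80-low MHCII+ cells, small monocyte-derived macrophages are CD115+ CD11c-negative, and DCs are CD115-negative CD11c+.
7. CD115+ CD11c+ cells are a mixture. At baseline, count the RELMα+ ones as small macrophages and the rest as probable DCs.

Acquire 300,000 events with counting beads, include FMOs for autofluorescence and RELMα, and practise on a spare mouse first.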